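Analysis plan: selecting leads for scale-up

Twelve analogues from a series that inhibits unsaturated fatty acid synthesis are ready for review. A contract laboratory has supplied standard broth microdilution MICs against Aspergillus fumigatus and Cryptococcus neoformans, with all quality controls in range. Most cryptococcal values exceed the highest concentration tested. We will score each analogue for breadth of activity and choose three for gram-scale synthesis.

Scoring the table as delivered could discard the analogues with the broadest activity. Standard plates incubate in air, where this kind of inhibitor can appear inactive against C. neoformans despite inhibiting it at the 5% CO2 found in tissue. Routine quality controls cannot detect that gap.

Cryptococcal scores will therefore await retesting. Each analogue will be diluted twofold on paired plates in RPMI 1640 with 165 mM MOPS, pH 7, without fatty acid sources such as serum or Tween 80. One suspension will supply both plates at 1,000 cells/mL. One plate will incubate in air and its partner in 5% CO2, each for 72 hours at 35°C.

The endpoint will be complete visual inhibition, provided that pH holds and controls grow adequately in that atmosphere. We will report both MICs and their ratio, air over CO2, accepting repeatable ratios of four or more as shifts.

An analogue will earn cryptococcal coverage if its CO2 MIC approaches its Aspergillus MIC. Because supporting evidence is narrow, no analogue's ratio will be applied to another.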